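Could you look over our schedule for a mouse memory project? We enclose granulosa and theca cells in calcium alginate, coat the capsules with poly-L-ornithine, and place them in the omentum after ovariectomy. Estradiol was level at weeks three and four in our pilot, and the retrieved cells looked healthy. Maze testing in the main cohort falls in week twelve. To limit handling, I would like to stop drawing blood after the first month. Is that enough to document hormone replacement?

Keep measuring estradiol weekly through day 90, using satellite mice if handling or blood volume is limiting. With coated calcium capsules, it can start slipping around day 40-60 while progesterone holds and FSH and LH stay suppressed. Even intact capsules with live cells and little fibrosis cannot assure you of full replacement during maze testing.

That expectation rests on limited rat evidence, and labs disagree for unknown reasons. Uncoated beads under the skin can last twelve weeks, so find out what your mice do.

Consider adding a group identical except for gelation with strontium chloride, which may prevent both the decline and visible calcification. Pilot its concentration for integrity, viability and secretion. Include ovary-intact mice and ovariectomized mice carrying empty capsules of each gel.

Subtract the matching empty-capsule mean from treated estradiol, then divide the day-90 difference by the day-30 difference. A value near one indicates sustained output. Compare individual slopes after day 40, and stain early and late explants with von Kossa. If only estradiol drops, suspect the gel ahead of luteinization.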